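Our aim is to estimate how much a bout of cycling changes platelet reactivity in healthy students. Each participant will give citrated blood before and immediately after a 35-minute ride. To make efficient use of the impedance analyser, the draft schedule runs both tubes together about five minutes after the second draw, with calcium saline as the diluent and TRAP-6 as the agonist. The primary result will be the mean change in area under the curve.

We will give every tube the same delay from its own draw and select the diluent to suit that delay. Both samples will be tested at 45 minutes, using 154 mM NaCl with 3 mM CaCl₂.

The draft would compare a rested baseline with a five-minute sample. With calcium, such fresh citrated blood responds to TRAP roughly 30% less than it will after resting. That artefact could hide a real increase or make cycling appear to inhibit platelets.

If immediate measurement proves essential, we will instead run each tube at five minutes in plain 154 mM NaCl. Its response is fully developed by then and apparently exceeds that with calcium, reversing their later order. This rests on little evidence and may not apply after exercise, so a pilot would compare both diluents on split samples at five and 30 minutes, using paired differences and their confidence intervals.

We will then subtract each participant's pre-ride area from the post-ride area and report the mean with a 95% confidence interval. Actual delays will be listed, and results from different diluents will not be pooled.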